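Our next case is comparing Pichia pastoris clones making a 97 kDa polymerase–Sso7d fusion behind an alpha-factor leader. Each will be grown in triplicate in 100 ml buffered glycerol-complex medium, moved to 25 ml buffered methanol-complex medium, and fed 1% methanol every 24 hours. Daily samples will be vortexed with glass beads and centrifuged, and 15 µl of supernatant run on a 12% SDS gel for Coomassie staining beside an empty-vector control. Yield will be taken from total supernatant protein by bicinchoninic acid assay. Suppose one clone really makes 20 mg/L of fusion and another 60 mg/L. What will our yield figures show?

I need to know what else in this supernatant reduces copper, because the difference I am looking for is only 40 mg/L. Standard buffered methanol-complex medium contains 20 g/L peptone and 10 g/L yeast extract. Their peptides react in the bicinchoninic acid assay, so I would expect a background of roughly several grams per litre in albumin equivalents.

The samples are also vortexed with glass beads before centrifugation. That breaks cells in a culture already concentrated fourfold, plausibly adding hundreds of milligrams to grams per litre of host protein. It also mixes retained fusion with secreted fusion.

Could I subtract the empty-vector value? Against an illustrative background of 5 g/L, the clones would read 5.02 and 5.06 g/L, less than 1% apart. The backgrounds would have to match far more closely than that, yet clones differ in growth, peptide consumption and breakage. A mismatch of just 5% would be 250 mg/L, about six times the real difference.

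I therefore expect grossly inflated, nearly indistinguishable yields for both clones and the empty vector, with any ranking mostly reflecting background. The threefold difference will not appear. The gel may do better, since 15 µl contains about 0.3 versus 0.9 µg of fusion, although released host proteins could obscure those bands. I would spin the cells out without beads, then quantify the fusion band against known standards on the same gel, confirming it by immunoblot or polymerase activity. The pellet can be lysed separately to measure retained product.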